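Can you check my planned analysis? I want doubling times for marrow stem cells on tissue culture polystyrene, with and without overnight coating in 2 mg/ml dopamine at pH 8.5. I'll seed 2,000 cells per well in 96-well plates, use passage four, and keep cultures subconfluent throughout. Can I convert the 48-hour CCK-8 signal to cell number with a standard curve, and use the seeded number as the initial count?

Crowding often spoils doubling times, but your cultures will stay subconfluent. The weak point is using the number added as the number that began growing. When a treatment changes how many individuals get established, a rate calculated from the input absorbs that change, and a good start can disguise slow progress.

If more cells attach to your coating, its doubling time will look too short relative to the control. You could miss a slowdown or seriously underestimate it.

Polydopamine can produce exactly this combination on good culture plastic. It improves attachment but, through contact and by an unknown mechanism, slows division. The signal starts above the control and slips below during 24–72 hours, reflecting fewer cells with similar individual activity. Results elsewhere are mixed, so establish whether yours behave this way.

Measure DNA on each surface at 6, 24, 48 and 72 hours. Within the exponential stretch, calculate doubling time as elapsed time × ln 2 / ln(final count / initial count), using measured counts at both ends. Divide blank-corrected CCK-8 signal by cell number to check activity per cell, and confirm any slowdown with EdU.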